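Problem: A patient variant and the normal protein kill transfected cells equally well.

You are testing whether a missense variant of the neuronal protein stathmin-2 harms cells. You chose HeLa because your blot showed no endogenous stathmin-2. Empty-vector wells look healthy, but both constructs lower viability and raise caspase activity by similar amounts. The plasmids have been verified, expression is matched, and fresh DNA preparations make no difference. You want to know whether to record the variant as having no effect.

Most people would first use less plasmid. That might help, but it leaves a feature of the host unexamined. HeLa cells make stathmin-1, a paralog with overlapping activity. Adding normal stathmin-2 could push their combined activity to a harmful level, so that a variant with its own toxicity looks no worse. To find out, repeat the comparison with and without the paralog.

1. List the paralogs that share your protein's function or bind it. Measure them in your HeLa stock and, if possible, in neurons. Target those abundant in HeLa.
2. Set up six conditions: empty vector, wild type and variant, each with control siRNA and with paralog siRNA.
3. Plate at about 70% confluence. The next day, transfect 7.5 nM siRNA using RNAiMAX.
4. After 24 hours, transfect plasmid at 1 µg/mL using Lipofectamine 2000. Leave it overnight, then allow 24 hours of recovery. Adjust these starting doses so that depleted empty-vector cells stay healthy.
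5. Read viability and caspase activity. Blot parallel wells for depletion at harvest and equal construct expression.
6. Divide each reading by the empty-vector reading for the same siRNA. Across independent experiments, test the construct-by-siRNA interaction to see whether depletion changes the gap between variant and wild type.
7. Repeat with a second siRNA.

Look for wild type returning to baseline while the variant keeps killing cells. This supports a toxic gain of function, since a merely inactive protein should behave like empty vector. If both still kill, check depletion and titrate expression before interpreting anything.

Evidence for this kind of masking is narrow and its mechanism is unproven, so it is only a possibility for stathmin-2. Confirm any finding by comparing patient-derived cells with corrected controls and testing whether lowering the variant rescues them. Your present data do not justify calling it harmless.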